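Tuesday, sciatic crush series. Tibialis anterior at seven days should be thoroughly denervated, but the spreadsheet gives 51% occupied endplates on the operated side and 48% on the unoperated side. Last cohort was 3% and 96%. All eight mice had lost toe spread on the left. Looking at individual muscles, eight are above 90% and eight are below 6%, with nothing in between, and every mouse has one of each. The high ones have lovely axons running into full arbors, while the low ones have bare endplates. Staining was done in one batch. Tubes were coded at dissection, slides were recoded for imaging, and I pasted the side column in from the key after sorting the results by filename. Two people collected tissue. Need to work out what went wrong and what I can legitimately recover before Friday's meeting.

Most likely I scrambled the sides by pasting an unsorted key into sorted results. One denervated muscle per mouse, plus lost toe spread, says the crushes worked, and these means fit four mice being reversed.

I'll keep the original sheet and rebuild by lookup, from filename to slide code to tube code to mouse and side. If reversals remain, I'll check them by collector, since one person may have swapped left and right, then check the slide recoding.

If the records restore the sides, I can report the comparison and note the correction. I can't assign sides from occupancy, as that's circular. For unresolved mice, any retained legs or nerves might establish identity. Otherwise, on Friday I'll show the paired values, one above 90% and one below 6%, with sides marked unverified.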